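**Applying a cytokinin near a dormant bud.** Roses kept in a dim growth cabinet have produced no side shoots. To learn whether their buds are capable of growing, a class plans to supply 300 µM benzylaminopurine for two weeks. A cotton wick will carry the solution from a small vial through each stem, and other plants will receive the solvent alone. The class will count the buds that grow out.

A cotton wick is the usual way to feed a stem continuously, and its weakness is that sugar at 300 mM or above can crystallize on the fibers despite protection from drying. Those doses need a cut leaf rachis dipped directly in solution. Here, however, the vial holds a hormone at 300 µM, a thousandth of that concentration, so the wick is appropriate. Thread it through a 0.5 mm hole about 5 mm below the node, keep the vial filled, and score outgrowth against the solvent controls.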